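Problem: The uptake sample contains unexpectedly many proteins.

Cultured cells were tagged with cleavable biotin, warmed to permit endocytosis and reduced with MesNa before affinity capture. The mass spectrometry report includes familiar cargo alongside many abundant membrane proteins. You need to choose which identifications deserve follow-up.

Run a labeled, never-warmed, stripped control, because biotin left outside also reaches the beads. Measure its fraction of unstripped signal, r, alongside net uptake, f. Background makes up r(1 − f) / [f + r(1 − f)] of your recovery. If that affects your choices, incubate intact cells after stripping and quenching with 25–50 µg/mL free streptavidin for 30 minutes on ice. Wash five times, then lyse. Subtract the identically treated control peptide by peptide. Success elsewhere is mixed, so verify that control staining disappears and internal staining survives.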